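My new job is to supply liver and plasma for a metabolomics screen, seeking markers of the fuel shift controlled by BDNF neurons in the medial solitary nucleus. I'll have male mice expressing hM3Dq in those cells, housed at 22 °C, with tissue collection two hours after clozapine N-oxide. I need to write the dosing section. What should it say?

A screen records whatever state the animal is in, and I get to choose the force of the perturbation. Choosing plenty for a clear signal risks producing a different, body-wide condition, with a signature of its own.

If my mice are cold and hypometabolic at collection, I'll list markers of that condition as markers of fuel selection, and the frozen tissue won't tell me which is which.

The usual 1 mg/kg can do this, probably by exciting these neurons enough to approach torpor. I'll therefore specify a calorimetry pilot with vehicle, 0.03, 0.1, 0.3 and 1 mg/kg, including hourly expenditure and thermal images at baseline, 2 and 24 hours. We'll collect tissue at the lowest dose that reduces intake and respiratory exchange ratio while expenditure and temperature hold steady, probably about 0.03 mg/kg.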